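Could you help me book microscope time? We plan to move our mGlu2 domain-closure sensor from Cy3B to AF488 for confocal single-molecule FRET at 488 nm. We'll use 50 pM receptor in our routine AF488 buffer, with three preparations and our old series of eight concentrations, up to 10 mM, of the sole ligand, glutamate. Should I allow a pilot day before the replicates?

You're carrying a recipe to a bluer laser with ligand in vast excess. In that position, even a feeble glow from each free molecule can add up and hide the bursts from labeled protein. That is probably why the mGlu2 modulator BINA raises background at 488 nm, and has to drop from 10 µM to 1 µM with AF488, a dose that still gives full reorientation with saturating glutamate.

To glow, though, a ligand must absorb the laser light. Your only ligand is glutamate, which absorbs nothing at 488 nm, and your buffer is already in routine use there. You need no day for revising doses. Keep all eight concentrations and book the three replicates.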